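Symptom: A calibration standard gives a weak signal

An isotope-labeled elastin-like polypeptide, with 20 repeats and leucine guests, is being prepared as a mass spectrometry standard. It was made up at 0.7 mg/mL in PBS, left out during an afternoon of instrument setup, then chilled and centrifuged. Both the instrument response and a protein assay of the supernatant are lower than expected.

Likely cause: The standard assembled at room temperature and was spun out. Short, hydrophobic ELPs can resist redissolving at temperatures well below their assembly point.

Remedy: Resuspend the pellet in ice-cold buffer, preferably below 0.4 mg/mL. Bath sonicate on ice before spinning again, allowing 30 minutes at first. Chilling or diluting alone may fail. Keep future preparations cold during setup.

Confirmation: This behavior is not consistent across labs, so spin sonicated and untreated portions and compare their supernatant concentrations. Reassay the standard before calibrating with it.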